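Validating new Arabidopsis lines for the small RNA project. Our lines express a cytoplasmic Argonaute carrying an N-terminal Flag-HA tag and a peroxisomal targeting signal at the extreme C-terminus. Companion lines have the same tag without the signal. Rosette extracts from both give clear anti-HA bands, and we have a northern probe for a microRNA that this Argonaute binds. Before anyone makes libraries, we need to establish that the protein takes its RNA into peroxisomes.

1. Purify peroxisomes from both lines side by side, using about 20 grams of fresh, never frozen, leaves each. The companion line reveals RNA that merely co-purifies.
2. Recover RNA and protein from every preparation, so that both measurements describe the same organelles.
3. Probe for the microRNA in biological replicates. **Accept import when it appears in peroxisomes only with the targeting signal.** This is the deciding test because HA fusions can deliver efficiently yet be scarce inside, even by antibodies against the protein.
4. Confirm the microRNA in both total extracts and similar hydroxypyruvate reductase recovery. Otherwise, expression or yield could explain the difference.
5. Blot the fusion separately with more peroxisomal protein than the marker needs, since a marker-sized load may show nothing. Choose the amount by a loading series and record both loads, because no standard ratio is established.
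6. Retain cargo-positive lines however weak their bands. If both cargo and fusion are undetectable, record import as unproven and consider a buried C-terminus, which would hide the signal.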